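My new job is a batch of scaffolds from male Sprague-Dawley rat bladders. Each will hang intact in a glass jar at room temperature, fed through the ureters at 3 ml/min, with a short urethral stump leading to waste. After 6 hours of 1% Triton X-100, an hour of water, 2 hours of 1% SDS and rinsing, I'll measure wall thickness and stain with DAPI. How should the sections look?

What catches my eye is the combination of forced inflow, a yielding wall and a small outlet. Anything plumbed like that becomes a balloon full of its own washings. Prolonged tension probably damages its fibres, and slow exchange probably lets extracted material stick again.

Here the stump holds back the flow, so the collagen would sit stretched in a bath of released DNA. Whatever the exact mechanism, filled rat bladders lose matrix and clear DNA poorly. I expect thinned walls, quite possibly with DAPI signal remaining. They would look overtreated and undertreated at once, and I could waste weeks adjusting detergent. Longer SDS in a filled bladder removes only a little more DNA and can cost half the remaining glycosaminoglycans.

The thing to change is the exit. I'll remove the apex so that the bladder drains without filling, keep 3 ml/min, and enlarge the opening at any sign of swelling. After a 24-hour water rinse, I'll section pilot scaffolds beside native tissue, looking for near-native thickness and no nuclear material. If a thin wall still stains, I'll check that the apex is draining before touching the SDS time.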